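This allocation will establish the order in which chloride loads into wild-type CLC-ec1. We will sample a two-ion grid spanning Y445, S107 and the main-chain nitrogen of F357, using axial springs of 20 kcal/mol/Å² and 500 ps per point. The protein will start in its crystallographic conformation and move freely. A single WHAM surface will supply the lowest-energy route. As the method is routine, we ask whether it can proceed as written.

Review: The grid changes the occupancy of a flexible site while allowing little time for a response. If different occupancies prefer different conformations, and conversion is infrequent, some windows will have converted and others will not. Stitching them together yields a surface that describes no equilibrium ensemble.

The conversion to watch is rotation about χ1 of F357. Chloride at the central site favours about −160°, while an empty pore or a lone external ion favours about −70°. Only the former supports stable double occupancy. Mixing them haphazardly can remove that state from the surface, and the proposed loading route would then bypass an intermediate for purely numerical reasons.

I recommend revision, because a residue that binds through its main chain can govern the map with a side chain that never approaches the ions. The applicants should budget for two complete grids, each with χ1 confined to one rotamer throughout and its own WHAM solution. They should also compute torsional profiles at every fixed occupancy, at 10° spacing and from both starting states. Routes should be reported as conditional on rotamer. If one equilibrium surface is essential, they can bias χ1 as a third coordinate, a standard extension whose convergence they would need to demonstrate here.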